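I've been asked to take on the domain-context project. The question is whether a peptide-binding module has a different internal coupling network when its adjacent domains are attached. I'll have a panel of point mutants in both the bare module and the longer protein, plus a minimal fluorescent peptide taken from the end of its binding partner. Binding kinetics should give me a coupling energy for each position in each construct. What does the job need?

The natural first move is to measure both maps with that peptide, subtract, and call whatever remains rewiring. For reassurance I might mutate a second peptide position. But all of that would still describe one clipped, labeled ligand, and my question is broader.

I know this can mislead with PSD-95 PDZ3. A dansylated six-residue CRIPT peptide gives mostly opposite signs with and without SH3-GK, whereas fifteen residues give weaker couplings and closer maps. That is a single domain, ligand, dye and substitution, so I can't assume mine does the same. I can find out by running two lengths.

First, I'll order a version extended with the partner's own residues and budget for double the measurements. Matching affinities won't excuse me from this.

Second, I'll pilot the peptide substitution at both lengths, in case one becomes too fast to follow.

Third, I'll run identical cycles on both constructs. If I see two phases, I must confirm which on and off rates belong to the same conformation before dividing them. With ΔG = RT ln(koff/kon), coupling is ΔG for the double mutant plus ΔG for wild type, minus the two single-mutant values.

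Fourth, I'll take longer protein minus bare module for each peptide, repeat several cycles in full, and propagate errors. At roughly 0.1 kcal/mol per coupling, less than about 0.3 won't persuade me.

If length matters, I won't yet know why, since extending also shifts the dye. Should we need the cause, I'll replicate the most affected cycle and construct by equilibrium competition, with labeled and N-acetylated peptides of both lengths. Provided the labeled pair still differs, a similar gap without dye points to the residues, and one that shrinks beyond error means remapping without dye. Otherwise that check is inconclusive.

Neither map gets called physiological on this basis. I'll order both lengths today and credit the adjacent domains only with persistent differences, for these ligands.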